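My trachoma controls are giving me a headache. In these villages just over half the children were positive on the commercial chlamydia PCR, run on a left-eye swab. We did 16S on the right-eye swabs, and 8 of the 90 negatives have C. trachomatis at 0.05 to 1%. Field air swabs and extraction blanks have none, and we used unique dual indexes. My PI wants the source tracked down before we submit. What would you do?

Most likely those eight children have real, low-level infections. You tested different eyes, loads can differ between them, and with over half the children positive, some missed infections are expected. Clean blanks and unique dual indexes also make background contamination and index hopping unlikely.

I'd check in this order:

1. Test the right-eye material with an independent assay. Run plasmid and omcB qPCR or ddPCR in triplicate on the eight, about 20 other negatives, a few positives and the blanks, all blinded. Detection shows that chlamydial DNA is in the extract. Consistent negatives point towards library contamination, although very low loads can drop out.

2. Revisit the left-eye results. Ask for raw signals, internal controls and whether samples were pooled. Retest any leftovers neat and diluted 1:5, with a human target such as RNase P, to catch inhibition or poor swabbing.

3. Look for transfer between samples, which a few blanks can miss. Map the eight against collection order and extraction and PCR positions. If they repeatedly follow or neighbour strong positives, re-extract from a spare swab where possible. Check for labelling errors at the same time.

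4. Compare clinical grades and households. Follicular inflammation or infected siblings would support true infection, although normal eyes don't exclude it. Typing ompA helps only if several strains circulate, and may fail at these loads.

Look at the absolute read counts too, because conjunctival swabs carry so little DNA that even 1% can represent very few organisms.

If the qPCR confirms them and there is no handling pattern, report them as discordant, probably infected children. Keep your original definition for the primary analysis, then repeat it with the eight excluded and with them reclassified, removing Chlamydia reads before comparing communities. If no material remains, those sensitivity analyses and the plate maps are a reasonable basis for submitting, with the opposite-eye sampling stated as a limitation.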